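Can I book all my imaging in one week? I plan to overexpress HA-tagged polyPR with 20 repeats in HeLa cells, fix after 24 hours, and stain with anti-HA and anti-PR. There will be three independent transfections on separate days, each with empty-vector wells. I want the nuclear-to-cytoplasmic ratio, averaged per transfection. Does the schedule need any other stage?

The usual worry would be treating cells as independent replicates, but you are averaging within separate transfections.

A subtler feature is that both readouts rest on the same prerequisite, and such pairs can fail together while appearing to confirm each other. Here the prerequisite is enough accessible epitope after fixation. Long polyPR made from an endogenous promoter in mice can fall short of it, for uncertain reasons, leaving both stains blank although denatured lysate contains the protein.

Your construct, however, is short and overexpressed. That form is known to stain and is typically nuclear, so you can book the week without adding a stage. Keep the exposure settings constant and below saturation, take background from the empty-vector wells, and outline the nuclei with a DNA dye. Calculate the ratio in transfected cells and report the three transfection means.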